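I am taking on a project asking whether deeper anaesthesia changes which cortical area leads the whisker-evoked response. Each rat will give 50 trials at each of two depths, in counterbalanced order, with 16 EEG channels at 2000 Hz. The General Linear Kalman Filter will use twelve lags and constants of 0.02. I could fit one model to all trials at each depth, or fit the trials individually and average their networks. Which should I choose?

Drift over a long session is the obvious concern, but counterbalancing keeps it from lining up with depth.

The choice is really about how hard to push an adaptive model that already has plenty of freedom. The faster such a model adjusts, the more its parameters reflect the particular noise it has just met. Two runs on the same underlying system can then disagree, although both fit well.

Twelve lags for every channel pair provide the freedom here, and combining trials in one update provides the push. If spurious outflow brings several electrodes level with the true source, the winner at each depth becomes partly a matter of luck. I could announce a change of driver that never occurred, or miss a real one because neither condition has a clear leader.

I will therefore fit the trials individually. Joint fitting at 2000 Hz with constants of 0.02 can overfit enough to conceal the driver, and comparing goodness of fit would not tell me so. Separate fits cost some delay in the peaks, which I can afford when asking which area sends most. I will use the same settings at both depths, average squared partial directed coherence over each set of 50 trials, and rank the summed outflows. I can't assume that these settings suit every anaesthetic state, so I will repeat the single-trial fits with ten and fourteen lags, and with constants up to 0.05, before believing any change of leader.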